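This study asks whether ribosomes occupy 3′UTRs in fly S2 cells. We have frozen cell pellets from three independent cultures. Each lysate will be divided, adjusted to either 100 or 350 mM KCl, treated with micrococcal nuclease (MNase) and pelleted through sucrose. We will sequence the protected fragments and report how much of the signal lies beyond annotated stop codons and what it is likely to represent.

**Expectation.** We predict a larger 3′UTR share at 350 mM, declining as digestion increases. These fragments are salt-tolerant and unusually nuclease-sensitive, so the high-salt arm cannot serve as a wash that leaves only translating ribosomes. Support is thin and findings differ among laboratories, so we will test the prediction directly.

**Main comparison.** With 5 mM magnesium and 5 mM calcium throughout, each salt will receive an MNase series, from 100 units for 45 minutes at room temperature to 600 units for 2.5 hours. The endpoint is 3′UTR reads divided by all mRNA reads.

Equal units may cut unequally, so we will pair samples by gradient profile, footprint length and 18S rRNA fraction. A salt gap that closes in matched pairs will be attributed to enzyme activity as the likely cause.

**Interpretation.** Short fragments that taper past downstream stops will count against readthrough. Tagged-ribosome purification, binding-protein motif searches and foreign RNA added before digestion will probe their origin. Persistence in high salt will not be reported as evidence of translation.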